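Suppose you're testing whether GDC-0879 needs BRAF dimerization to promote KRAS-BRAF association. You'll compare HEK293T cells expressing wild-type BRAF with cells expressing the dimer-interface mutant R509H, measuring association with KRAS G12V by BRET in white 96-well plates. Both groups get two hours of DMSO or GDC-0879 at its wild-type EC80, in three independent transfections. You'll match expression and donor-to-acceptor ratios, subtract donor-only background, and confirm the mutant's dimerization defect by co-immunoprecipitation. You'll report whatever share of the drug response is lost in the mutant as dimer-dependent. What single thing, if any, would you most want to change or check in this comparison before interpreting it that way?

Your interpretation requires that the mutant differ from wild type only in its ability to dimerize. Matching expression and donor-to-acceptor ratios removes the main ways BRET could change without a change in association, and donor-only subtraction handles bleed-through. Two hours should be ample for a permeable inhibitor to equilibrate and is short for large changes in protein abundance. Residual dimerization of R509H could make you underestimate dependence, but your co-immunoprecipitation should expose a gross failure of the mutation.

None of those controls establishes equal drug occupancy. GDC-0879 favors the αC-in kinase conformation, which dimerization also stabilizes, so weakening the interface can weaken drug binding. The question is whether a modest shift would matter at your dose.

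With a Hill slope of one, the EC80 is only four times the EC50. If the mutation reduces potency threefold, the response falls from 80% to 57% of maximum, and you would call nearly 30% of it dimer-dependent. A tenfold shift brings it to 29%, an apparent dependence of about 64%. Both could occur even if drug-bound mutant associated with KRAS perfectly well. I don't know the actual shift, but these correspond to only about 0.7 to 1.4 kcal/mol, well within reach of an interface mutation. Three transfections would simply reproduce the bias.

The single dose therefore risks mistaking weaker drug binding for a requirement for dimers in KRAS association. I would replace it with a full concentration-response curve for each construct and compare the plateau increases over DMSO, reporting any EC50 shift separately. If the mutant stays flat or never plateaus, confirm that the drug occupies it in cells before calling the missing response dimer-dependent.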